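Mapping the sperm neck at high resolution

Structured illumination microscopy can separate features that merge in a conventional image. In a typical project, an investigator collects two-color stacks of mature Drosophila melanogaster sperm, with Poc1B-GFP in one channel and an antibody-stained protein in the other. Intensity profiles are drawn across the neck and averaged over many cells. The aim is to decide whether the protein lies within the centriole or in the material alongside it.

The most consequential choice is the kind of molecule that carries the dye. Most goat and donkey IgG secondaries bind at or beside this centriole independently of any primary. Better optics simply sharpen that signal, and averaging reinforces it because it recurs in the same region. It can then be mistaken for a new compartment.

First, select detection that avoids whole mammalian IgG. Follow a mammalian primary with an alpaca VHH or chicken IgY secondary. A chicken primary needs an anti-IgY VHH or its own dye, since anti-chicken antibodies from goat or donkey bring IgG back in.

Second, if labeling directly, start with carrier-free antibody at 2 mg/mL in 0.1 M bicarbonate, pH 8.3. React it for one hour with a tenfold molar excess of NHS-ester dye, then desalt. Allow for weaker fluorescence without secondary amplification.

Third, fix seminal vesicle squashes in methanol, block with BSA, and apply and wash off any unlabeled primary. Leave the fluorescent reagent on overnight at 4 °C. Follow with three five-minute washes in PBS containing 0.1% Triton X-100 and three in plain PBS, then counterstain DNA and mount.

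Fourth, carry a secondary-only sample through identical staining, acquisition and reconstruction. The equivalent for a direct conjugate is nonimmune IgY with the same dye load and concentration. Inspect mature sperm, because spermatocytes and early spermatids may give false reassurance. Change the reagent or dilution until the nuclear base is empty.

Fifth, control a mammalian primary with matched nonimmune IgG, and confirm the pattern with a tagged protein or sperm that lack the target. Only then interpret profiles against Poc1B-GFP, which persists after most centriole markers are lost.

The basis for this practice is qualitative and covers few IgY and VHH reagents, with direct labeling an extrapolation. Because the mechanism is unknown, serum blocks, brief incubations and Fab fragments cannot be presumed to help. Any variation must pass the fourth step.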